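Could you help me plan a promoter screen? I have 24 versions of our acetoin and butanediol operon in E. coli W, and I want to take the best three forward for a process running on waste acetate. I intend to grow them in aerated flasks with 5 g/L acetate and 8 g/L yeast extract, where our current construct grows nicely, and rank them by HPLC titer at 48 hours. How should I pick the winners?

Move the screen to defined acetate medium with vitamins and 0.88 g/L aspartate, given once. Your present recipe could select whichever construct best converts yeast extract, and removing that background may leave almost nothing to rank.

Ideally, put the constructs into an ldhA adhE deletion host, which is worthwhile despite the aeration. Check the aspartate dose on one construct first, because the requirement varies by strain. Then grow replicates with and without acetate, and rank by the difference in acetoin plus butanediol per gram of acetate consumed. Advance the top three.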